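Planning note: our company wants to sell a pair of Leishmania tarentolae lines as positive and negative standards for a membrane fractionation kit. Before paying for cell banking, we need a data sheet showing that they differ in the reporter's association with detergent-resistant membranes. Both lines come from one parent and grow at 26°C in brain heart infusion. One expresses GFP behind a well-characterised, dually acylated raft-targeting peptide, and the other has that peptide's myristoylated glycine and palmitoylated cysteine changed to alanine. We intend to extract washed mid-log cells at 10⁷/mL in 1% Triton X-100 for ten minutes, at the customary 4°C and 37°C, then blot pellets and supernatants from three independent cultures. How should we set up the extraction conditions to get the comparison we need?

The comparison we need is between the two lines in cold detergent, so let's see whether anything about these cells undermines it.

They grow at 26°C, which makes 37°C a heat shock. But 1% Triton lyses them almost immediately, leaving little chance for a stress response, provided we warm the buffer rather than the intact cells. Chilling can promote lipid ordering, but we're claiming detergent resistance, which is defined by cold extraction, and making no claim about rafts in living cells.

Could we run short of detergent? At 10⁷ small cells per mL, 1% Triton is in large excess, and washing removes the medium. Proteases will work faster in the warm tube, but the incubation is short, and ordinary inhibitors and a blot showing reporter size cover that.

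The subpellicular microtubules and flagellar skeleton also survive Triton, so a pellet isn't automatically membrane. However, the mutant controls for GFP being trapped or aggregated, and release of the acylated reporter on warming would support a lipid-dependent association. The mutant will probably be cytosolic rather than in a detergent-soluble membrane, which is fine for the negative standard we're describing.

So we should keep the planned conditions. We split each washed culture, resuspend at 10⁷/mL in 1% Triton buffer with protease inhibitors, already at 4°C or 37°C, and extract for ten minutes. We then spin both lines identically, keeping the cold samples cold throughout, and load equal cell equivalents of pellet and supernatant. For each of the three cultures, we report pellet signal as a fraction of pellet plus supernatant.

We expect the acylated reporter to be substantially insoluble at 4°C and largely released at 37°C, with the mutant soluble at both. We can be quite confident of the cold difference, which is what the data sheet rests on, and somewhat less sure that warm release will be complete.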